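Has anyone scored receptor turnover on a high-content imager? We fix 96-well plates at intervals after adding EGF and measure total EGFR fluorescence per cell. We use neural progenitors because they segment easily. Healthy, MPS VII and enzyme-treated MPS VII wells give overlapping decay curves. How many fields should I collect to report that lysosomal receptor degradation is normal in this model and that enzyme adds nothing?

Most people would image more fields, but those cannot reveal an unmeasured cargo. MPS VII neurons can clear EGFR while retaining the lipid-raft receptor CAR. Enzyme can reverse this, and progenitors may show nothing.

Plate differentiated neurons from all three groups. Stimulate some wells with EGF and others with canine adenovirus type 2 fiber knob, staining for EGFR and CAR respectively. Compare background-subtracted fluorescence per cell, as a percentage of time zero, for each receptor. Support for this pattern is still slight, so confirm any selective persistence or rescue by immunoblot.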